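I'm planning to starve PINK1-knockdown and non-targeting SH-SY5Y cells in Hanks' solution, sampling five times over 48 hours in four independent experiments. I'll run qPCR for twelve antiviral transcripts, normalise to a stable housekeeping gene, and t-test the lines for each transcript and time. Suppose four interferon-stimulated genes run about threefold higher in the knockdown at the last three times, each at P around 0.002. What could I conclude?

Let's follow a cell into the Hanks' solution. Within minutes it senses the loss of amino acids and serum, and within hours it has slowed translation and started autophagy. Standard Hanks' still supplies glucose, so it can keep making ATP while recycling its contents. With little PINK1, it may clear damaged mitochondria less well, which offers a plausible route to antiviral signalling.

Is it still a living, starved cell when we collect it? By 48 hours some neighbours will have died or detached, especially if low-bicarbonate Hanks' has acidified under 5% CO2. We should match the buffer to the incubator and record viability. But to explain our result, cell loss would have to differ substantially between lines across three samplings. General RNA decay would hardly raise four related transcripts threefold against a stable reference, so I wouldn't make this the leading explanation.

Could our cell instead be reacting to the knockdown RNA? Some constructs provoke interferon responses, and the non-targeting control covers only the effects they share. That cell would probably arrive already activated, so a gap that opens only during starvation would weigh against this. A second construct or a rescue would settle it.

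Finally, we are running sixty tests. Chance should give about three below 0.05, but only 0.12 at or below 0.002, and we have twelve. Related genes and successive times are correlated, so these aren't twelve independent confirmations. Still, although they miss the Bonferroni threshold of about 0.0008, they comfortably pass false discovery correction at roughly 1%.

We can conclude that the knockdown line reproducibly expresses these four interferon-stimulated genes about threefold more strongly during prolonged starvation, consistent with PINK1 loss enhancing antiviral signalling. Showing that starvation widens the gap needs a line-by-time comparison, and these transcripts alone don't establish interferon secretion, a mitochondrial trigger or resistance to viruses.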